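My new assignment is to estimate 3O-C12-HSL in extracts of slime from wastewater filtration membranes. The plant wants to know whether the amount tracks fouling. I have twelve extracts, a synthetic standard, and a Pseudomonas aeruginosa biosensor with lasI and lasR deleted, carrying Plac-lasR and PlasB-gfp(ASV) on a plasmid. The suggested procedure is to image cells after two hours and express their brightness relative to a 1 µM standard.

Brightness reflects signal only when cells contain working LasR, and Plac-lasR may supply none detectably. I will use a ΔlasI host retaining lasR unless our sensor responds to 1 µM against solvent over six hours. GFP(ASV) can have a roughly six-hour half-life, so I will follow fresh cells at least that long before choosing an endpoint. Since 1 µM may not saturate, my standards will run logarithmically from 1 nM to at least 10 µM, with extra midpoint doses once a plateau appears. Reports are mixed, so I must verify each point here.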